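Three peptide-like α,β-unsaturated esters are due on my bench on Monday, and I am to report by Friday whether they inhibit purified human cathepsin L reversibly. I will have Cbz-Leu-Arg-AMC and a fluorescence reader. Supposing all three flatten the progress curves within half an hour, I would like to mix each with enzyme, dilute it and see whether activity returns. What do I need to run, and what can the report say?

Flat curves can't tell me when to dilute. Some esters like these stop cathepsin L within 30 minutes and give back much of its activity after an hour, yet give back a few percent at most after 12 hours. The essential thing is to run both preincubations.

I'll mix 100 nM enzyme with 500 nM of each ester. Alongside go a vehicle control, a known reversible inhibitor and a known irreversible one, with enough of everything to sample twice.

At 1 hour and again at 12, I'll dilute aliquots 100-fold into 20 μM substrate, about five times Km, at pH 5.5 and 25 °C. Product traces that bend upward mean activity is returning, so I'll wait for the final steady slope.

Recovery is that slope divided by the slope of the vehicle control from the same time. Untreated cathepsin L loses over a third of its activity between the two samplings, so reusing the early control would exaggerate late inhibition.

If recovery is substantial and holds steady, I can write "reversible over 12 hours". If it is absent both times, I can report no recovery, and the short assay will do for repeats.

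If it falls, or turns up where there was none, I'll try prolonged dialysis and mass spectrometry on the 12-hour sample. Native mass spectrometry after removing free inhibitor is one option, though it measures gas-phase stability. I would look for survival at high collision energy, as even a reversible aldehyde's adduct can withstand low energy. Only continued inactivity together with a persistent adduct earns the label "irreversible".

For a decline alone, I could safely write, "Recovery decreased with preincubation, most likely through slow formation of an irreversible adduct." Writing "the decrease demonstrates irreversible binding" would go too far, since a reversible aldehyde declines too. On Friday I'll list every recovery with its time and leave any declining ester unclassified if those checks are unfinished.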